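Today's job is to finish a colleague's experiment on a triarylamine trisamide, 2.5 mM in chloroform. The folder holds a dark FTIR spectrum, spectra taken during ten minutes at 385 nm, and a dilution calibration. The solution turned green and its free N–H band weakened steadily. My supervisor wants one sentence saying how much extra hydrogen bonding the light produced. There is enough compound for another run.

The green colour makes me think of radical cations. They seem to associate with neutral molecules in mixed-valence aggregates, so a few percent could add tens of points to apparent bonding. I cannot simply take their percentage off.

I will rerun with a spectrum immediately before irradiation and an equally old dark control kept equally warm. The calibration supplies ε, the integrated molar absorptivity of dissociated neutral molecules. With free N–H area A, total concentration c and path ℓ, I get α = 1 − A/(cℓε).

I must resist reading new absorption at 3200 or 1566 cm⁻¹ as bonded amide, since both mark oxidised species. That assignment is mostly kinetic, so I will test it by overlaying normalised curves for 1566 cm⁻¹, 820 nm, N–H loss and EPR against TEMPO.

My sentence will read, "Bonding was X% initially and at most Y% afterwards, with R% radicals." The true increase could be zero. Anything stronger needs 3290 and 1655 cm⁻¹ to grow more than in the control, with supporting scattering before the radicals decay.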